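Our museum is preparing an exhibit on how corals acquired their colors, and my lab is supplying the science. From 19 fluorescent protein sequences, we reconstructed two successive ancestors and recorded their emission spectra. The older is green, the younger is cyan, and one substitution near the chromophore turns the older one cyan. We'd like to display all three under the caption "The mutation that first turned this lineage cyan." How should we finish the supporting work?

Your caption dates the mutation, which a spectrum cannot do. With only 19 sequences, corals that acquired the residue separately may appear to have inherited it together. The younger ancestor could really have been cyan because of a different change.

Put most of your effort into sampling. Search coral genomes and transcriptomes for all usable homologs, including close outgroups and the earliest offshoots within each descendant group. Recalculate the tree, both ancestors and their differences. For each candidate, check its probability at both nodes and count independent gains. Be suspicious if early offshoots lack the residue while separate younger clusters have it. Rerun with increasingly large subsets to see whether the placement settles, and look for intermediate residues if the codon needs multiple changes.

Then record spectra for the revised candidates, singly and together, in the revised older protein. Confirm the strongest in a second reconstruction.

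If placement and color both hold, add "probably" to your caption. Until then, use "One mutation can turn this reconstructed protein cyan."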